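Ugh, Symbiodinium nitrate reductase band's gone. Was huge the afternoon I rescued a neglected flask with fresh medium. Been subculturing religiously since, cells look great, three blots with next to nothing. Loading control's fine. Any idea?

My bet is that your cells are now too well fed to make much of the enzyme. Symbiodinium growing steadily on plentiful nitrate can show little or no nitrate reductase, whereas starved cells meeting nitrate again produce a burst within hours. The rescue was probably an accidental induction experiment. A blank lane needn't mean a failed blot or that they've stopped using nitrate, since a pool too small to detect may be enough for growth.

Also worth checking, in this order:

- Harvest time may have drifted. Levels can swing with the light cycle and time since transfer, so match both to that afternoon.
- Ammonium represses the enzyme. If your medium contains any, switch to nitrate alone.
- The antibody or extraction may have slipped, which a sturdy loading control won't reveal. Use freshly diluted antibody and lyse cold with protease inhibitors.

To test it, wash some cells into nitrogen-free medium for about four days, then split them. Give half nitrate at the f/2 level, about 0.9 mM, early in the light period, since darkness weakens induction. Sample both at 0, 2, 4, 8 and 24 hours, snap-freeze the pellets, and blot beside your routine culture and any original lysate.

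If the band returns, aliquot that extract at −80 °C as your positive control, and starve and refeed whenever you need a dependable band. If even the original is blank, suspect detection or storage. If only the original works, let a spare flask age as before and repeat the rescue.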